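A response that needs only part of the available activity can conceal the loss of the rest. In vascular muscle cells, inhibiting cyclic AMP signalling can reduce overall protein phosphorylation yet leave the maximal effect on calcium untouched. A small, fully engaged pool of kinase is probably enough.

Similarly, the protein APC promotes the tagging of β-catenin for disposal, but a vigorous test-tube reaction tags much of it anyway. Variants of quite different ability look alike until a kinase is partly inhibited. Both assays have too little headroom to display a real difference.

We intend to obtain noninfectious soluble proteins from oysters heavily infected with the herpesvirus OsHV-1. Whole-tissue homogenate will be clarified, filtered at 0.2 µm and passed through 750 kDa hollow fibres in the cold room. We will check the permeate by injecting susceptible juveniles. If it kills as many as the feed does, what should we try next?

Read the viral dose as the underlying activity, and mortality as the calcium response or tagging yield. Equal deaths would not show that filtration achieved nothing, and abandoning it could waste a workable method. Weakening the input exposes differences in those other assays, but diluting our test injections would not clear the stock. We need better removal.

A 750 kDa membrane can retain about 95% of OsHV-1 while passing infectious particles that look too large to cross. The remaining twentieth can match the feed's lethality, probably because mortality is still at its ceiling.

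1. Measure feed and permeate by qPCR at matched volumes, and calculate genomes per injection.
2. Pass about 10 ml of permeate through 500 kDa, concentrating tenfold. On limited evidence, this is the largest cutoff whose filtrate spares oysters.
3. Save some filtrate and take the rest through 300 kDa.
4. Restore volumes with virus-free seawater, and compare survival against feed and seawater controls.
5. Adopt the shortest sequence whose permeate shows no infectivity.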